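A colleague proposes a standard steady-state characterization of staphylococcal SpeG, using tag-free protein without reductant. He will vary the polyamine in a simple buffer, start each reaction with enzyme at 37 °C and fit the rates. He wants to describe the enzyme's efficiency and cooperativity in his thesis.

He should combine polyamine pre-incubation, Triton X-100, 22 °C and about 1 to 2.5 nM enzyme, starting with acetyl-CoA at 1 mM final. Apparent efficiency will be over a thousand times higher than under his plan, and cooperativity lower.

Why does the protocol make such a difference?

The cause is unsettled. Spermine binds an allosteric site and moves a loop, which might prime the enzyme. Alternatively, the warm, detergent-free assay might lose active protein or deplete substrate. He should adopt the whole combination, test pre-incubation against identically assayed enzyme kept polyamine-free, and document conditions and addition order.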